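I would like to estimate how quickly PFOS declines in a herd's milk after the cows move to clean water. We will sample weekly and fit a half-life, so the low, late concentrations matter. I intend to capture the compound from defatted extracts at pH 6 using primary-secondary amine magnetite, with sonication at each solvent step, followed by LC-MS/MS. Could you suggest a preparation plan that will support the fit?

Sonicate the loaded particles for 30 seconds in 2 mL of plain acetone, and analyse that. It elutes PFOS without base. Methanol and acetonitrile also release it, so a customary discarded wash could cost you those late points.

Full release is unconfirmed. If you add steps, retain all fractions, loading liquid included, until spiked milk and a blank locate the PFOS. Introduce labelled standard only after collection in that check, and compare against the spike share loaded. Resolve large losses first, then fit concentrations from the acetone plus any other wash or eluate carrying much.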